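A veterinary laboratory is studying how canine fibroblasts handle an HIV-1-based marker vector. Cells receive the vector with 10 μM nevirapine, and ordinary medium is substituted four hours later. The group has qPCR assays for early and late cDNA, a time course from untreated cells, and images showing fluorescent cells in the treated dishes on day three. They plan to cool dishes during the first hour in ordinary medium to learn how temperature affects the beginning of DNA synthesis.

Question 1. What should the group expect during that hour, even without cooling?

Answer. They should provisionally expect little new cDNA, especially late product. Synthesis can remain depressed after nevirapine is taken away, so cooling might appear harmless simply because little was happening. This expectation rests on limited evidence from human 293T cells, and canine cells may recover faster.

Question 2. Do the fluorescent cells show that the timing is sound?

Answer. They do not. Fluorescence on day three shows that some particles eventually finished. It cannot reveal whether they resumed within minutes or many hours later.

Question 3. What must be done before the cooling window is chosen?

Answer. The group should compare dishes given no drug, the four-hour exposure and uninterrupted drug, changing the medium in all three. They should measure both products at the change, every hour afterward and much later, scaling everything to a single untreated value. The planned window is justified only if the exposed dishes quickly outpace the uninterrupted control and climb about as steeply as untreated cells do at first.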